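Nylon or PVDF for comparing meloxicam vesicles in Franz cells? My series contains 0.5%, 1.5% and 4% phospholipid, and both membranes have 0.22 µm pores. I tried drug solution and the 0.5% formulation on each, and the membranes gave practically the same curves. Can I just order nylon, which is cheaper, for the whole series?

You checked only your leanest formulation. Vesicles can associate with a membrane, so agreement at 0.5% lipid may vanish at 4%, even reversing your ranking. Run the entire series on both, about six cells each. From cumulative release versus root time, compare rates (slopes) and lags (squared x-intercepts), then extract the used membranes in ethanol to measure trapped meloxicam. A nylon-to-PVDF rate ratio that moves with lipid content signals interference. Avoid whichever combines slower release, longer lag and higher retention, even if it separates vesicles from solution more impressively, because it may be manufacturing that separation.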